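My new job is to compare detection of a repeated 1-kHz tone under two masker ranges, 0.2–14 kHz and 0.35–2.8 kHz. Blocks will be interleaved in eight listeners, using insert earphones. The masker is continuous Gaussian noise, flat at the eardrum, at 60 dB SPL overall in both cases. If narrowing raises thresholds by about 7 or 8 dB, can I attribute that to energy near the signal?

Interleaving takes care of order effects.

Concentrating a masker around its target can hinder segregation as well as add energy. With a few random tones, a three-octave range can cost about 20 dB, probably because the signal gets lost among similar neighbours. But that needs separate, unpredictable elements to confuse with it. Steady noise offers none, and both bands far exceed the auditory filter, so ordinary critical-band reasoning applies.

The same power goes into 2,450 Hz instead of 13,800 Hz, raising the spectrum level by 10 log10(13,800/2,450), or 7.5 dB. Threshold should follow. I'll run the usual staircases and report such a shift as energetic masking.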